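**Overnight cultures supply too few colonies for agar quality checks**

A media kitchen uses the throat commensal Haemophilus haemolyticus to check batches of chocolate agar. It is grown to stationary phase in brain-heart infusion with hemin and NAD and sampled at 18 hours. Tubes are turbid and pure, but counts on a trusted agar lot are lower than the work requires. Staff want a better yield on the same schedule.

**Possible cause.** Cells may be dying in the acid they produce. The related H. influenzae grows well from pH 9.0 and leaves about fourfold more live cells at 18 hours than from pH 7.5. Raising the pH by only a few tenths could miss such a gain.

**Action.** Select the starting pH by survival at sampling time.

1. Bring portions of cooled, autoclaved broth to pH 7.5, 8.5 and 9.0 with 1 M NaOH, and filter-sterilize them.
2. Add the supplements immediately before use, since NAD is unstable in alkali.
3. Give each portion an equal inoculum and incubate in your usual atmosphere.
4. At 18 hours, take the pH and count colonies on the trusted agar. Disregard turbidity, which persists after cells die.
5. Keep the condition with the highest CFU/ml over three separate days.

**Cautions.** The benefit is not established for H. haemolyticus, so treat 9.0 as a candidate until your counts support it. Avoid this remedy in ornithine-supplemented broth, where organisms with ornithine decarboxylase raise the pH and can lose viability overnight.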